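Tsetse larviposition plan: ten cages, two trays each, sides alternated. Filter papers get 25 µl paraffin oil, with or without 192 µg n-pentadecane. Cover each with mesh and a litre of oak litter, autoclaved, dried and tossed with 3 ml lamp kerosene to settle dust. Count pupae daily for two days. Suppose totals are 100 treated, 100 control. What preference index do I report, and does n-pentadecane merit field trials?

The index is (100 − 100)/200 = 0, but it cannot tell us whether n-pentadecane merits field trials, because the control trays contain it too.

Any traces native to autoclaved oak litter would probably be minor, but kerosene is a hydrocarbon mixture that normally includes n-pentadecane. Three millilitres weighs roughly 2.4 g, so even 1% would put about 24 mg in every tray, over a hundred times the 192 µg dose. Related alkanes add further odour, and pentadecane evaporates too slowly to count on its disappearing. The flies would be choosing between nearly identical smells, so a tie is expected even if the compound is attractive. Repeat with clean trays and fresh litter, settling the dust with water, before deciding.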